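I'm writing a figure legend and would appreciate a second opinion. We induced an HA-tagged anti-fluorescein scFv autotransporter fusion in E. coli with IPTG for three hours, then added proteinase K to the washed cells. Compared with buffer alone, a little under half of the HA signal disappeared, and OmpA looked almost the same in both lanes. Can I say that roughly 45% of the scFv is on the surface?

Not yet. A hard-to-export fusion can make cells leaky, and internal digestion could explain your entire loss while barely touching OmpA. Reprobe those lanes for soluble periplasmic SurA, then compare the fractions of HA and SurA remaining across replicates. If they fall together, write that exposure was not demonstrated. If HA falls clearly further, exposure is supported, and you should confirm it by anti-HA staining of unpermeabilized cells with surface and periplasmic controls. Until then, the legend should describe the scFv's exposure as undetermined.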